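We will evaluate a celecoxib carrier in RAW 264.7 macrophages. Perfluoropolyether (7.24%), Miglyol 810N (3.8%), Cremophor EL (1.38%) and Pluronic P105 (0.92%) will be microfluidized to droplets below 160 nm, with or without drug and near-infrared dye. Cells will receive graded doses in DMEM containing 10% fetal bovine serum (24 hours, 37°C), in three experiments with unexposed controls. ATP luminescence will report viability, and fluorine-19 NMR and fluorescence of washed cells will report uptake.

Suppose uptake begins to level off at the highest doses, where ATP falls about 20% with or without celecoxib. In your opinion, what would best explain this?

Let's begin with the ATP drop. It is the same with and without celecoxib, so we should look to the carrier, and ask whether the cells are meeting intact droplets.

Could a day in warm medium make them aggregate or break down? Cremophor EL and Pluronic P105 are nonionic and stabilize droplets through hydrated polyethylene oxide chains, so charge screening by physiological salt has little effect. We are also well below their cloud points, and both oils are so insoluble in water that ripening should be slow. Serum proteins may adsorb and some surfactant may exchange, but explaining the plateau would require a substantial share of the dose to become unavailable. Dense, perfluoropolyether-rich aggregates would, if anything, settle onto the cells and raise the apparent uptake. Instability is therefore an unlikely explanation.

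Next we should consider what the signals count. ATP per well reflects both cell number and ATP per cell. RAW 264.7 cells divide quickly, so losing only about a third of a doubling over 24 hours gives a 20% deficit without any death. Fewer cells would also lower total fluorine and fluorescence. That could contribute to a slight bend, although it cannot by itself flatten a curve across a doubling of dose. Expressing uptake per recovered cell takes care of it.

Meanwhile, each macrophage has a finite capacity to internalize and store droplets, and it cannot digest the perfluoropolyether. Raising the dose eventually adds little uptake while still increasing exposure to surfactant and triglyceride.

Our best explanation is thus that uptake is approaching saturation, while the high carrier load mildly suppresses growth or metabolism, most plausibly through the surfactants. Celecoxib adds no detectable toxicity over this range. We would work at or just below the bend in the uptake curve, where labeling is strong and ATP remains near control levels.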